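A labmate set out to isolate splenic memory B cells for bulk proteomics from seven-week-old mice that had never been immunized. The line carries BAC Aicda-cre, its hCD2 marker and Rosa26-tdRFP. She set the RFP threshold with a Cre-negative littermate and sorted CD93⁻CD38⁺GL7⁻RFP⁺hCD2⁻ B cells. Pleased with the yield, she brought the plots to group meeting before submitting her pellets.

Most people would start with the same gate, reading past Aicda expression as past antigen encounter. In mice this young, however, most of those cells may have turned red during development, when expression was too weak for hCD2 staining. Her CD93 gate removes current transitional cells but keeps their labeled naive successors. Her littermate control, lacking Cre, cannot expose them.

We recommended holding the pellets and measuring RFP in T2 cells and mature non-germinal-center cells from each spleen. The T2 frequency over the mature frequency roughly gives development's contribution, as long as labeling is stable and survival is equal. Other groups' findings are mixed, which makes her own ratio essential.

Our main request was a new sort with a second criterion for memory. Inside her existing gate, with CD3⁺ cells dumped, she should take IgM⁻IgD⁻ cells, preferably showing IgG or IgA. She could separately take non-marginal-zone IgM⁺ cells expressing CD73, CD80 or PD-L2. She will miss some true memory and probably need pooled spleens, but naive proteins will be far less likely to dominate.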